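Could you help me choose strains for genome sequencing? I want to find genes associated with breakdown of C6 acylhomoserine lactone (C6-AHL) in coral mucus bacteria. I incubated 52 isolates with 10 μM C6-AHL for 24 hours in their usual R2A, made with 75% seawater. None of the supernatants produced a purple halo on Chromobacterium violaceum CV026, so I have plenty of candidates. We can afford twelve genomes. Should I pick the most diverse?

Hold the sequencing order until you know which strains are active. Seawater R2A can produce those blanks with no bacteria present, so your comparison could rest on false labels.

Regrow the isolates in R2A, but expose them to AHL in phosphate-buffered saline (PBS), after checking that a cell-free incubation in PBS preserves a strong halo. Pellet 0.5 mL of each culture, remove the medium, wash once and add 0.5 mL of PBS with 10 μM C6-AHL. Resuspend and shake overnight at 30°C beside cell-free buffer with and without AHL. Check that the pH finishes below 7.5, then test equal supernatant volumes on CV026. Score only if the incubated AHL control turns clearly purple.

Retest hits after 15 minutes at 100°C to flag adsorption or heat-stable activity, and verify depletion by liquid chromatography with mass spectrometry.

Then divide your twelve genomes between diverse confirmed degraders and close relatives that tested negative. Treat those relatives cautiously, because this assay can miss secreted enzymes and strains that need more salt.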